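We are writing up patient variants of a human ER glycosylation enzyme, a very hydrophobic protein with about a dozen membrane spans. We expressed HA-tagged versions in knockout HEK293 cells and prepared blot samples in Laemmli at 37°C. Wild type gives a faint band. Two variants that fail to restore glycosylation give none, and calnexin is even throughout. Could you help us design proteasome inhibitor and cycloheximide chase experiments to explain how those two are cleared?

First establish that the variants are really missing. Very hydrophobic proteins can become undetectable even at 37°C in sample buffer, probably because they aggregate. Your wild type is already faint, and calnexin would not reveal such a loss. You could end up studying degradation of protein that was there all along.

Collect new pellets of wild type, both variants and untagged cells, because previously warmed material may not recover. Digest with DNase I, then add room-temperature 2× Laemmli volume for volume, to 2% SDS and 5% β-mercaptoethanol. Divide each sample between room temperature and 37°C for about 45 minutes. Blot equal amounts together and include a long exposure. This effect is sparsely documented, so that comparison is your test of it.

If the variants appear, reconsider whether they are inactive or mislocalized, and use the clearer condition for all inhibitor and chase samples. If they remain invisible, check immunofluorescence, extraction, transfer, constructs and transcripts before attributing the loss to clearance. A chase needs a detectable starting band anyway.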